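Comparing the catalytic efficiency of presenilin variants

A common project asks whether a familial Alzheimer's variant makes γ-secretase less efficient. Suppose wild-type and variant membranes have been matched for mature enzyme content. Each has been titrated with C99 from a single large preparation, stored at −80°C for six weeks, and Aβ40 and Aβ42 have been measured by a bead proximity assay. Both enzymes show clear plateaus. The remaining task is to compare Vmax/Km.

Vmax/Km is the initial slope of the saturation curve, so it depends on the region where frozen substrate is least trustworthy. Stored C99 can support vigorous cleavage at saturation yet produce scatter, lags or steps at low concentrations. Aggregated product probably brings extra beads together. Sharing one batch does not ensure that the error cancels, because the enzyme making less Aβ may be affected more.

The comparison should therefore be scheduled around a new purification. Prepare both membrane samples while the column runs, and begin both titrations as soon as the C99 is eluted, neutralized and quantified. Measure the products promptly.

Next, dilute low-substrate reactions from each enzyme serially, using C99-matched calibration. A twofold dilution should halve the calculated Aβ concentration. Synthetic standards alone do not reveal the artifact.

Fit passing measurements to v = Vmax[S]/(Km + [S]) and compare apparent Vmax/Km separately for each product. The storage evidence comes from one laboratory and establishes no safe interval, so any frozen stock needs this dilution test before use.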